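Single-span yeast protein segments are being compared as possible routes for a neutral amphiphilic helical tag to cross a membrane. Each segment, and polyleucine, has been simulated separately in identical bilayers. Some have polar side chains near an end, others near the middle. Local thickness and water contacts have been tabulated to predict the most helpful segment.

Start from the obstacle: the tag must pass through packed lipid tails. Fewer central tails should mean easier passage. Midplane polar groups create that shortage without wetting the core, so thickness and hydration can misorder these segments.

It follows that we should count tail beads where r ≤ 2.0 nm from the helix and |z| ≤ 0.5 nm from the bilayer center. Average over frames and rank by the shortfall from polyleucine, keeping water as a tiebreaker. Labs' findings disagree, so confirm the order and these cutoffs against calculated barriers in your membrane.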